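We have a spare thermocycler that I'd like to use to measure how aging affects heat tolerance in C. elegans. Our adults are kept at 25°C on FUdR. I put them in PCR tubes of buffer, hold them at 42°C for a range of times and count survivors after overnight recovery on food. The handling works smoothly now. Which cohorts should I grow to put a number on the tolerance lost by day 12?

Most people would heat day 1 and day 12 adults and take the difference. That assumes tolerance is greatest on day 1, but in liquid at 42°C it can keep improving until about day 6. Two samples on opposite sides of that peak could look alike despite a substantial decline.

Begin by locating the peak. Pilot days 1, 3, 5, 6, 8 and 12, noting hours since the final molt. Some labs find that heat resistance falls after day 1, so establish the direction under your own conditions.

For the main experiment, start cohorts on different dates so that every age shares each run. Use at least three biological replicates of twenty worms per age and heating time, keeping buffer volume and recovery constant. Estimate the heating time that kills half of each age group, called the LT50. Your percentage loss is 100 × (1 − day 12 LT50 / peak LT50). Show the whole age curve beside it. If tolerance has not begun falling, add older animals.

Prevent internal hatching with 25 µM FUdR from adulthood, and repeat the early ages without it, adding day 2. The drug can improve heat survival, and high doses begun in larvae can hide a day 2 drop.

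Next, put sibling worms on 240 µM juglone, scored hourly, and 2–4 mM paraquat, scored daily. Include 37°C on plates, where early adults should outlast old ones. Read each curve separately. Juglone resistance, for example, can peak near day 3 and be worse on day 1 than on day 12. Greater uptake by the youngest adults is an untested explanation for that reversal. Heat needs no uptake, so a rise in your tubes may reflect real protection.

Finally, repeat any unexpected ordering with new cohorts before proposing a mechanism.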